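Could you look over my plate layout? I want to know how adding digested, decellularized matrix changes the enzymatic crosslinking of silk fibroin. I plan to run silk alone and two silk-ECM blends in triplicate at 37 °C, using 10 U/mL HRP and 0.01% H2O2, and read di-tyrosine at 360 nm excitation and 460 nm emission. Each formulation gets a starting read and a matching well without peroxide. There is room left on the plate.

Add ECM-only wells at both concentrations, give them the full HRP and peroxide doses, and zero them where their signal bottoms out. The reaction can lower ECM's own fluorescence for about ten minutes, and more peroxide deepens the fall. Your starting reads and peroxide-free wells would miss this, so ECM gains would read low or even negative.

Read just before peroxide, immediately after, and at least every five minutes. Include ECM without HRP to follow drift. Take F(0) before addition, or just after if dilution matters.

Use F(t) − F(0) for silk, S(t), and for blends, B(t). At each ECM concentration, locate the minimum of the averaged trace, tmin. From then on, calculate E(t) = F(t) − F(tmin), and report D = F(0) − F(tmin) separately.

Plot each blend beside S(t) + E(t). They may differ, so subtracting ECM from a blend need not isolate silk. Call any difference unresolved if adding D to the blend's plateau changes your conclusion.

The evidence covers only one ECM source. If yours never dips, ordinary subtraction will do.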